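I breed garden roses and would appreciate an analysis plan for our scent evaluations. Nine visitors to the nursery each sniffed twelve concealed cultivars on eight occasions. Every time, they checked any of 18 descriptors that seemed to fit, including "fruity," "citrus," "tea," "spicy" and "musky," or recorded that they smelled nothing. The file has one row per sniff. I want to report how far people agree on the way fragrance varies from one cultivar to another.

Measure how far apart the roses are in each visitor's own descriptions, then compare those distances between visitors. This choice matters most. Two people can notice the same contrast while one records "citrus" and the other "fruity," so correlating descriptors can make close agreement look poor. Removing each descriptor's baseline cannot repair it, because the contrast still sits under different headings.

1. Drop sniffs where nothing was smelled. For each visitor, tabulate selection proportions as 12 cultivars by 18 descriptors.
2. Run principal component analysis on each table separately, with columns centered but not standardized. Retain components explaining 95% of the variance. This merges correlated descriptors and barely alters the distances.
3. For cultivars a and b, calculate d(a,b) = √Σₖ(scoreₐₖ − scoreᵦₖ)², summing over retained components.
4. Divide each matrix by its maximum so that you can average them for display. Correlations are unaffected.
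5. Extract the 66 unique distances. Omit the diagonal, whose zeros inflate agreement.
6. Calculate Pearson's r for all 36 visitor pairs. Report the mean, alongside the descriptor-level correlation as an indication of shared vocabulary.

For a confidence interval, jackknife visitors, since the pairs are not independent. For a chance level, repeatedly shuffle each visitor's cultivar labels, moving rows and columns together. To assess noise, correlate distances from random halves of each visitor's sniffs and estimate reliability as 2r/(1+r).

Plot the matrices too. Two very distinct scent families could produce high agreement alone, so repeat the calculation within families. If you have a measure of scent strength, regress distances on strength differences to see how much they explain.

A high result means that visitors find the same roses relatively alike or unlike, without proving that they experience identical smells. Support for the method is limited, and its advantage may shrink for subtle differences. You can check it by having visitors rate some pairs directly for dissimilarity.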